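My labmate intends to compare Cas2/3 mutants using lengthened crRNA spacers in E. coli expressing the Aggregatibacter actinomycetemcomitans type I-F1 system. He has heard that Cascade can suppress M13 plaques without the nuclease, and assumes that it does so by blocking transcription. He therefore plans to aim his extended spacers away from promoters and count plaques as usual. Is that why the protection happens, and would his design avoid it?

Cascade does suppress M13 plaques without Cas2/3, with extended spacers as well as ordinary 32-nucleotide ones. The protection requires target binding, but the step of infection that it blocks is unknown. Blocked transcription is a guess, so avoiding promoters gives him no grounds to attribute protection to the nuclease. He should expect inactive mutants to look protective in his design too.

He should move the comparison to transformation, using a multicopy plasmid that carries the full extended target. Strong interference in that assay takes the complete system, although Cascade has a marked partial effect. The quantity to calculate is the non-target plasmid's colonies per microgram divided by the target plasmid's.

For each spacer, he needs a Cascade strain with empty vector and another with wild-type Cas2/3, run in triplicate beside the mutants in the same host with the same induction. Their difference must clearly outweigh the scatter. He should score every mutant between the two controls for its own spacer, and assign to Cas2/3 only what exceeds the empty-vector value.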